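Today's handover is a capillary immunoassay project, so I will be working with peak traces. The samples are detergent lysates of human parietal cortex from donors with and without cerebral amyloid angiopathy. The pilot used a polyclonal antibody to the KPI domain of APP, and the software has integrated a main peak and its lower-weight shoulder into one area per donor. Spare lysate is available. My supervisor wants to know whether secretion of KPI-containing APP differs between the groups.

A quick export of those areas could count an unidentified protein as APP-KPI, then mislabel uncleaved APP as secreted. On cortical blots, anti-KPI can detect an extra band near 100 kDa that antibodies to the cleaved ends of sAPPα and sAPPβ both miss. It may be immature APP or APLP2, which also carries KPI. If that is my shoulder, it could hide or create a group difference. The evidence comes from one antiserum and a few extracts, so I need my own assignment.

First, I'll check what the lysates contain. Detergent keeps full-length APP in solution however hard I spin. Even with detergent-free, high-speed supernatants, I would need an antibody to APP's intracellular C-terminus to confirm its absence.

Second, I'll run pooled lysate with anti-KPI, cleavage-specific anti-sAPPα and anti-sAPPβ in neighbouring capillaries. Apparent masses can shift between platforms, so I'll also co-probe a 7.5% gel blot with rabbit anti-KPI and mouse anti-sAPPα in two colours.

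Third, I'll identify the KPI peak that aligns with the upper sAPPα signal and note its position against the standards. Lying near the lower sAPPα signal proves nothing, since that comes from APP695, which has no KPI.

Fourth, I'll integrate only the upper KPI peak, with a fixed window starting at the valley between the two species and a baseline set clear of both. The shoulder gets its own column, marked unidentified. Before unblinding, I'll specify that traces without a valley are repeated on gels.

Fifth, I'll normalise to total protein and report pooled APP-KPI immunoreactivity. Cleavage removes only about 5–10 kDa and glycosylation also alters migration, so this peak may combine sAPPα, sAPPβ and full-length APP.

Finally, I'll measure the upper peak from each cleavage-specific antibody across donors. I won't claim increased secretion unless the rise appears there.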